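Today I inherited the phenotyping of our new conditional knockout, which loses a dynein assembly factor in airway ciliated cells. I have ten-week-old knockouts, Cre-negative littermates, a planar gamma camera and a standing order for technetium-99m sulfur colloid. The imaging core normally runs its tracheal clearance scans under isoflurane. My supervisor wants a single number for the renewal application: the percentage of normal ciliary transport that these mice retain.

The obvious move is to book the core's usual scan and compare genotypes. But anesthetized mice still exhale, and that airflow can move tracer at around 80% of the normal rate with no ciliary beating at all. I could end up calling a complete defect slight.

Could I subtract the live rate of an immotile strain? No, because the two mechanisms do not add. Air does most of the work when cilia stop and very little extra in healthy animals. The breathing itself has to be removed, so my bench sequence will be this:

1. Give a ketamine/xylazine overdose before any tracer goes in. Confirm death, leave the airways undisturbed, and continue straight away, with the same interval for every mouse.
2. Hold the body flat and at 37°C from start to finish.
3. Put radioactive alignment markers under the skin, then slowly deliver about 150 nL of colloid (about 10 µCi) close to the tracheal bifurcation.
4. Have the camera running within about 30 seconds, and collect 15 minutes with the stomach outside the field.
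5. Plot 100 × (1 − remaining counts/initial counts). Fit the fast opening phase, normally five minutes, letting the littermate curves confirm the window.
6. Give my supervisor 100 × knockout slope/littermate slope, both obtained after death.

Not every lab sees the same behavior, so a trial run comes first. I expect dead littermates to clear nearly as fast as living ones, around a tenth of the deposit per minute, and a known immotile strain to sit near zero after death. If littermates lag, I will check temperature, delay and cannula injury. The scatter will set my sample size.

If we also want total clearance, I will add separate breathing mice, fix anesthetic and posture, and log breathing rates. Either way, my claim will cover only the large airways.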